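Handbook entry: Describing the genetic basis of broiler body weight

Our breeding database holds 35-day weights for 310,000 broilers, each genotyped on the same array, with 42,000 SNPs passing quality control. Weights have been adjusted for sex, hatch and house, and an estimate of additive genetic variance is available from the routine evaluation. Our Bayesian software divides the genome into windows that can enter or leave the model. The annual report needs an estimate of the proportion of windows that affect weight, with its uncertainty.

Estimate this proportion, P, directly from the full panel.

1. Compare the numbers of SNPs and records, because this decides the approach. When SNPs vastly outnumber records, windows can apparently enter the model by fitting noise, pushing P toward one. That calls for estimating P on a thinned panel and fixing it afterward. We have about seven birds per SNP, so that cause is absent and one stage will do.

2. Define W windows of about 1 Mb and keep all 42,000 SNPs. Record the width, since P only has meaning for a stated window size.

3. Give each SNP in an included window an inclusion probability of min(1, k/m), where m is the window's SNP count. This caps the expected number of fitted SNPs per window at k. At our density, k = 10 is a reasonable choice.

4. Fit one common SNP-effect variance. With separate variances, a window can be silenced by either exclusion or a tiny variance, which tends to leave P near its starting value.

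5. Set the variance's prior mean to Va/(H × P₀ × W × k), where Va is additive genetic variance, H is mean heterozygosity and P₀ is the starting proportion. This spreads the genetic variance over the SNPs expected to be fitted.

6. Give P a uniform prior and draw it at each iteration from Beta(1 + w, 1 + W − w), where w counts the included windows. This lets the records update P.

7. Start chains far apart, such as at 0.04 and 0.4, as a routine convergence check. Investigate if they track their starting values or approach one.

8. Report the posterior mean and credible interval from these chains. They already use every marker, so no further fit is needed.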